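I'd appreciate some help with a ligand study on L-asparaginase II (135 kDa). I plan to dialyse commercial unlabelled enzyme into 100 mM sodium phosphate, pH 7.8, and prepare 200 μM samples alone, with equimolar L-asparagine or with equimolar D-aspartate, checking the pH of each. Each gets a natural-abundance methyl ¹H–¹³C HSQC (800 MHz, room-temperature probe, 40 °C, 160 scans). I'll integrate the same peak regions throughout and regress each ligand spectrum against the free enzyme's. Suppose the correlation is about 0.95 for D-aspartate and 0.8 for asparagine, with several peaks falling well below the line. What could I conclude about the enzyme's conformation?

Natural-abundance signals are weak, so could noise explain 0.8? The D-aspartate comparison shares the concentration, acquisition and reference spectrum, yet reaches 0.95. Noise would also scatter peaks both ways, whereas several of yours fall well below the line, so it is an unlikely explanation. Those losses indicate that particular methyls have shifted or broadened. The enzyme will hydrolyse equimolar asparagine within seconds, so that spectrum describes the enzyme with L-aspartate present.

You could conclude that adding asparagine perturbs a subset of methyl environments, consistent with a local change in conformation or dynamics associated with its product, while the overall fold is retained. D-aspartate has little effect at this concentration.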